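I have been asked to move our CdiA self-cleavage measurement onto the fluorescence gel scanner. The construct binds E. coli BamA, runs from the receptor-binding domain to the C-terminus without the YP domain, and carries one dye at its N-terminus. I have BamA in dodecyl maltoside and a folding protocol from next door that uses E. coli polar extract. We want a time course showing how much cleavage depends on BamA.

The scanner changes how I see the bands, but the membrane decides whether there is a product to see. I will use DMPC. The neighbours' extract suits BamA-catalysed folding, whereas CdiA seems to use BamA as a dock and then insert itself. In extract I should expect no detectable cleavage. Only saturated C10 to C14 phosphatidylcholines are known to work, and DMPC is the best of them.

My instinct is to worry that a thin bilayer will let CdiA in without a receptor. That background should be only about a tenth, against roughly 70% or more with BamA, so I can simply measure it.

1. I will mix 40 µl of sonicated aqueous DMPC at 20 mg/ml with 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, containing 0.03% dodecyl maltoside. A second tube gets the same buffer without protein.
2. After five minutes on ice, I will add 8 ml of detergent-free buffer and chill for 30 minutes.
3. I will pellet at about 250,000 × g for two hours, resuspend in 200 µl, and sonicate briefly until translucent.
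4. I will combine about 2.5 µM reconstituted BamA with 1 µM CdiA freshly diluted from urea, and sample over four hours. The block must stay at 25 °C because DMPC melts near 24 °C.
5. I will scan the gel below saturation and calculate cleaved/(cleaved + uncleaved) for both kinds of vesicle.
6. I will check that a receptor-binding mutant falls near the empty-vesicle level and that a cleavage-site mutant stays intact.

If cleavage is weak, I will pellet and wash with carbonate to test insertion separately. Most of the protein should be stably associated within half an hour. The dye could itself interfere, so I will blot an undyed, tagged sample once for comparison. None of this will tell me how CdiA behaves with lipopolysaccharide present.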